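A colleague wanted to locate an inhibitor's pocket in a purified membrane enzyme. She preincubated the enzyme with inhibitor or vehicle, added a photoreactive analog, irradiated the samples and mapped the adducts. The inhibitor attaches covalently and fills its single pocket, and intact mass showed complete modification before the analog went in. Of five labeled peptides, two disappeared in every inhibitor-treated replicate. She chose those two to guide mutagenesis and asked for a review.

Her choice is sound. Persistent labeling is ambiguous when a weak, reversible parent can be outcompeted by its probe, or leaves room for the probe beside it. In those cases, unprotected sites need a probe titration and independent evidence before they are judged. Her inhibitor, however, was already covalently fixed in the pocket and filled it, so the probe could neither displace it nor join it. The three persistent peptides therefore reflect labeling elsewhere. She should proceed with the two protected peptides and mutate the pocket they outline.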